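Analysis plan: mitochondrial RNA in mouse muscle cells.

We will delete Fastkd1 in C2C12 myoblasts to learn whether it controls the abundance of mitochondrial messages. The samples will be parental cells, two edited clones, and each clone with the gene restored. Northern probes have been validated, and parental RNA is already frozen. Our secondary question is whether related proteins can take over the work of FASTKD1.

Interpretation will depend first on which family members our myoblasts express. Wild-type status does not settle this, since human HAP1 cells can lack FASTKD2. That observation varies between laboratories and may not extend to mouse cells, so we will test our own culture. Clones and rescues share any parental deficiency and cannot reveal it.

1. We will measure every Fastk member by RT-PCR and immunoblot beside mouse cells known to express it. Blots will include total lysate, enriched mitochondria and a mitochondrial loading control.

2. If Fastkd1 is silent, deletion would remove nothing, and we will change lines.

3. If a paralog is silent, we will report that the clones lack two members and limit compensation claims to expressed relatives. We will restore that paralog in both parent and knockout. A reduced knockout effect will count as support for compensation.

4. We will reblot the family and RNA processing factors in the clones. Increases or decreases will flag possible indirect effects and should reverse with rescue.

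5. Claims of functional loss will require translation measurements.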